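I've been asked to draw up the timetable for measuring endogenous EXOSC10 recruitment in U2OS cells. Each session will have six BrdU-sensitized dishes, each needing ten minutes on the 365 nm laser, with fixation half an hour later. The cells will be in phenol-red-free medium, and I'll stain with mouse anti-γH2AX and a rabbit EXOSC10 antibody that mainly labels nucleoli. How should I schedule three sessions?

Before filling in times, I should think about that staining pattern. I'll be searching for a thin line in a nucleus where nearly all the signal is packed into a few bodies. Whenever a protein is stockpiled like that, the stockpile commands the image, and probably little is left circulating to answer a new demand.

If U2OS nucleoli have that effect, I could spend three sessions marking real stripes as negative. In HeLa, EXOSC10 stripes are hard to see until an hour of 40 nM actinomycin D shifts the protein into the nucleoplasm. I can't assume that the dose transfers, so a pilot goes on the calendar first.

In it I'll find the lowest concentration that moves signal out of nucleoli, check γH2AX with the drug alone, and compare stripes against a drug-free dish. I need to stay selective for RNA polymerase I, since inhibiting polymerase II impairs recruitment.

If the pilot works, the pretreatment sets the timetable. Dosing all six dishes together would give the last one fifty extra minutes. I'll dose at 0, 10, 20, 30, 40 and 50 minutes, irradiate each dish one hour after its own addition, and put the same concentration in any replacement imaging medium.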